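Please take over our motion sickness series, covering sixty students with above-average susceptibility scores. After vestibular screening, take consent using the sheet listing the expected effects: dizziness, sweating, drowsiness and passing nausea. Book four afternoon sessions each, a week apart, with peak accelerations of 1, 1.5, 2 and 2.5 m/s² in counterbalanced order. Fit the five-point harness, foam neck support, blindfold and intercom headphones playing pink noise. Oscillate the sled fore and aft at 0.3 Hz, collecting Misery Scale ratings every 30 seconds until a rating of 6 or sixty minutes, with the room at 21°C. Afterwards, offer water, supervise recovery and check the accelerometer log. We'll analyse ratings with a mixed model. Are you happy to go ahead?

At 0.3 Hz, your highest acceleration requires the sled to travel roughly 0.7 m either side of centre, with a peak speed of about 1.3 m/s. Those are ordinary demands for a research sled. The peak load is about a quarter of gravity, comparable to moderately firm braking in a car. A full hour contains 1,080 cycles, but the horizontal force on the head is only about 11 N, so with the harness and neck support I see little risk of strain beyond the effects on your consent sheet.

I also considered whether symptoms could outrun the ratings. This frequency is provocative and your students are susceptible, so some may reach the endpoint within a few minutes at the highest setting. Your rule assumes that symptoms climb gradually enough for stopping at mild nausea to keep them there. Does anything in the plan establish that? An ordered scale carries no timing, and the assumption will be tested in most of your 240 sessions.

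Reasoning cannot settle this, but it has been found experimentally that slow or flat ratings can give way to retching or vomiting within about 30 seconds of a 6. The evidence on frequency is thin, but it could well affect ten or more of your sixty students.

I would not go ahead as written. Have students call out changes immediately and stop at 5 or above, logging ratings afterwards to catch any overshoot. Because that may not prevent every case, also make vomiting a declared risk, stated at consent and prepared for at every session.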